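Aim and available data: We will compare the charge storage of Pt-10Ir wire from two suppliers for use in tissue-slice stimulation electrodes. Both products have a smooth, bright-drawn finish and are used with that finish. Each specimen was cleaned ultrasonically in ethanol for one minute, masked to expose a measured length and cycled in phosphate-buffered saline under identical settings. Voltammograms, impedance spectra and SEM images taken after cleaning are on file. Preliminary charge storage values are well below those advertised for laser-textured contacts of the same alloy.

A hasty report might blame the low values on cleaning damage and discard valid measurements. Such damage is a concern for Pt-10Ir textured by femtosecond laser near 10 J/cm². There, a minute of sonication can remove 5–10 µm pieces without making the surface look broken, and CO₂-snow cleaning preserves more performance. Our wires are smooth and lack those delicate features. Their smaller true surface area is expected to store less charge.

We will therefore retain the cleaning procedure and analyze the existing data without correction. For each specimen, we will integrate absolute current over time for one settled cycle, using the same cycle number throughout, and divide by exposed geometric area. We will obtain capacitance from a Randles fit and normalize it to the same area.

Each wire specimen will count as one replicate. We will report supplier means, standard deviations and the difference with its confidence interval. The existing images will serve to check for scratches and residue, and no additional cleaning comparison is needed.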